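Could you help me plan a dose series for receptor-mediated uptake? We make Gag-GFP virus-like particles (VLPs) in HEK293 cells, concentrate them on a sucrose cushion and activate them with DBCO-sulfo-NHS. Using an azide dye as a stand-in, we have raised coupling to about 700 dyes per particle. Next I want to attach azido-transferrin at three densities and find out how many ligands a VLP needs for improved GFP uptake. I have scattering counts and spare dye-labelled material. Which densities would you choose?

Hold off choosing densities until you know that the coupling sites are on the VLPs. Your cushion also collects extracellular vesicles (EVs). Despite coming from the same cells, these can take nearly all of an amine-directed label, leaving only a few percent of VLPs detectably labelled. Your transferrin could end up on EVs while you follow GFP in almost bare VLPs, and a flat uptake curve would wrongly suggest that targeting fails. Raising the average does not rule this out.

1. Count GFP-positive particles by fluorescence tracking and all particles by scattering. The EV fraction is f = 1 − VLPs/total.
2. Confirm the mean dyes per particle, M, after subtracting a control without DBCO. Calculate M/f, the load each EV would need to explain everything. If f were 0.2, your 700 would require 3,500 per EV.
3. Label EVs from mock-transfected cells under identical conditions, at the EV concentration in your mixture, and measure their load, E. Match the growth and harvest history, since this can shift dye uptake about twofold.
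4. Estimate dyes per VLP as (M − fE)/(1 − f), carrying through replicate errors. If E is near M/f, EVs alone can explain your coupling. This assumes that mock EVs resemble co-produced ones.
5. Image your spare material in both colours. Count GFP-only, dye-only and double-positive spots, treating peaks over about 200 nm apart as separate. Divide double positives by all GFP positives. Compare brightness too, because apparently negative VLPs may hold tens of dyes.
6. Compare the dye-only share with f. Agreement indirectly suggests that nearly every EV is labelled.

The imbalance is documented in only one production system, so your results should decide. If VLPs are well labelled, base the series on their own load and verify transferrin coupling separately. If both checks point to EVs, use EVs as the carrier or test genetic display of a receptor-binding ligand.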